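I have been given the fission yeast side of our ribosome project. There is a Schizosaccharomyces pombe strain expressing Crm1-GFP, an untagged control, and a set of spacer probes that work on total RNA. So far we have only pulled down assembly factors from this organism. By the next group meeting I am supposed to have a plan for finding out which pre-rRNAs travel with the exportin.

The RNA on Crm1 beads depends heavily on the buffer used to isolate them. In budding yeast, a Tris/acetate/magnesium/Triton mixture that serves assembly factors well can lose every Crm1 association with pre-ribosomes. Our earlier successes therefore give me little reassurance.

My starting point will be the formulation that retains 35S, 27S and 20S in that species without added Ran. It contains 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with NP-40 at 0.2% final. I'll include protease and RNase inhibitors.

The support is thin, and I can't assume it carries over to pombe. I'll divide each strain's extract between this complete recipe and our usual one, bind to anti-GFP beads for two hours at 4°C, and wash four times in the matching buffer. A fifth goes to a bait western and the rest to northerns.

I'll look first for pre-40S and pre-60S RNAs, the expected cargoes. Only when those exceed the untagged control will I interpret the absence of anything earlier.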